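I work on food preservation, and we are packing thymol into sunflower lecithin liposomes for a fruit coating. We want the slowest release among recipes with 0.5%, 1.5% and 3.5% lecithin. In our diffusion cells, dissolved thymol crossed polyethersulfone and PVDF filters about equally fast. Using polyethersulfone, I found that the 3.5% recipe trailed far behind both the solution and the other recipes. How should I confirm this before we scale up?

A quick conclusion could credit your recipe with a delay that belongs to the filter, which will not be there on the fruit. Liposomes may lodge on a filter, particularly at high lecithin levels, even though it passes dissolved thymol freely. The distance from the solution curve thus proves little. Evidence for this comes from a narrow range of drug formulations, so check it directly for thymol.

Repeat the solution and all three recipes on both filters, presoaked and matched in pore size, with roughly six cells per combination. Graph sampling-corrected release per area over about eight hours against root time. The linear slope is your rate, and the horizontal intercept squared is your lag. Measure trapped thymol by sonicating each chopped filter in ethanol for 15 minutes in a sealed vial.

Next, compute each recipe's rate ratio between filters and its confidence interval. If the 3.5% ratio stands apart or the order changes, filter choice is influencing the outcome. Rule out a filter with lower rates, longer lags and more trapped thymol, and make sure lecithin is not crossing the one you keep.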